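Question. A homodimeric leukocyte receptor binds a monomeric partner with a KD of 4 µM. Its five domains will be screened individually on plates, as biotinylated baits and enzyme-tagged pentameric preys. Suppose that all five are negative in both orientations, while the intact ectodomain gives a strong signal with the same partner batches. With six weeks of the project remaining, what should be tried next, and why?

Model answer. Inactive partner is the obvious suspect, but the intact control excludes it. More significant is that all the negatives come from portions of a dimer, examined by a single technique. A control made from the whole protein cannot show that the technique detects its portions. These may fail to pair correctly even when clustered, or may be lost in the washes, although neither account is proven.

One of the five domains could therefore contain the site. Accepting the blanks would wrongly suggest a multi-domain interface and use up the six weeks on new constructs.

The existing fragments should next be tested by surface plasmon resonance, because a domain that fails as both bait and prey can show nearly intact affinity when immobilised on a chip. Recovery is possible, but not assured. Capture about 150 response units of tag-only reference and molar equivalents of every domain and the ectodomain. Inject freshly gel-filtered partner at concentrations C from 0.4 to 40 µM, and fit reference-subtracted plateaus to R = Rmax × C / (KD + C). Specific, saturable binding with a KD near 4 µM locates the main site. Only if all five remain negative should one check folding and oligomeric state, and proceed to adjacent pairs and forced dimers.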